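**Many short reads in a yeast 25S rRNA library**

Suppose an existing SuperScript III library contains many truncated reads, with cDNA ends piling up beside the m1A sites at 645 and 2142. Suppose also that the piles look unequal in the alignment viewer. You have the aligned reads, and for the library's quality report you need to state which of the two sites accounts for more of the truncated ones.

**Cause.** Reverse transcriptase often stops at m1A, leaving cDNAs that end just before the modified base.

**Assessment.** Unequal piles mislead when they are used to say which site is more methylated. With SuperScript III, yeast position 2142 produces much less stop-and-mismatch signal than 645 even though both are methylated equally, so a claim about methylation needs an independent measurement. Your report, however, concerns the reads in this library. A methylated molecule that left no truncated read contributes nothing to the quantity you want, and direct counting answers the question.

**Action.**

1. Locate the read end that marks where each cDNA stopped.
2. Count the ends at each site's stop position, next to the m1A on its 3′ side in the RNA, using the same filters for both sites.
3. Divide each count by the total number of truncated 25S reads to obtain that site's share.

No calibration or further experiment is needed. Enter both shares in the report, and name the site with the larger count as the greater source of truncated reads.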